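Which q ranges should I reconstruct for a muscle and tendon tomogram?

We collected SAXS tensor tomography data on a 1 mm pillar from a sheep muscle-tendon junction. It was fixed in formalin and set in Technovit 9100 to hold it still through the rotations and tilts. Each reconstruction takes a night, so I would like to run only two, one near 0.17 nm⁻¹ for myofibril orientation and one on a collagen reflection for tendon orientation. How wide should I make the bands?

Each projection records whatever periodic order remains after processing, and tomography inherits those changes. In Technovit 9100, the myofilament lattice can persist at about 70% of its original spacing while collagen's D-period reflections vanish. Both your bands could therefore miss their peaks.

Before reconstructing, sum sectors perpendicular to the fibres in a projection that views them side on. Look for broad (1,0) and (1,1) peaks at about 1.4 times native q, near 0.25 and 0.43 nm⁻¹. Fit two Gaussians plus background, confirm a position ratio near √3, and take your bands from the fitted centres and widths.

Next, sum along the fibres and look at q = 2πn/D, with D around 64–67 nm. Reconstruct a collagen reflection only if you see one, preferably the fifth or sixth order. A smooth profile does not mean the tendon lacks collagen. Toughness is no guide to peak survival, and neither is ethanol treatment alone, which erases muscle peaks.

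The evidence is limited and bovine, so compare unprocessed sheep tissue if you can.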